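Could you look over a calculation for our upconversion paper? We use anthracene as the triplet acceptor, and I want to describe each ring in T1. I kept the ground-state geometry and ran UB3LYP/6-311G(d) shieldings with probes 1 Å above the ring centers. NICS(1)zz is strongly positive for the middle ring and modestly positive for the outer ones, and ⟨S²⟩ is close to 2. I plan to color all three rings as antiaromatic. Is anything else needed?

Hold off on coloring the outer rings. In small acenes, UB3LYP tends to put T1 NICS(1)zz roughly 10–30 ppm above full π-space CASSCF, which includes nondynamic correlation. That can make a nonaromatic ring look antiaromatic, even with your clean ⟨S²⟩. The middle ring's label should survive.

1. Run state-optimized CASSCF with gauge-including atomic orbitals (GIAO) in Dalton, keeping your geometry and basis. Make all fourteen π electrons and fourteen valence π orbitals active. This step matters most.
2. Confirm T1 by its symmetry and dominant configurations, since CASSCF can misorder states.
3. Take NICS(1)zz = −σzz, with z perpendicular to the ring, using only the orbital contribution. Color rings within a few ppm of zero as nonaromatic.
4. Check that those rings also have isotropic NICS(0) and NICS(1) near zero. NICS(0)zz can stay strongly positive, so do not rely on it.

If you cannot afford CASSCF, repeat your job with UHF-GIAO, which usually errs the other way. Keep the labels both methods support. Where modest values straddle zero, print both and write "probably nonaromatic."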